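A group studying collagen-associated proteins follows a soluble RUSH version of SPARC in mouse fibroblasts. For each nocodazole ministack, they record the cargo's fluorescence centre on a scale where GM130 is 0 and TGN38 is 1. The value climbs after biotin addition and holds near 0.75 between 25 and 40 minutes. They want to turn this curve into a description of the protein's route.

Each molecule contributes light at its own position. If a fraction fᵢ sits at xᵢ, the measured centre is therefore m = Σfᵢxᵢ.

Suppose ER export sustains a cis fraction c, with the remainder in the TGN. Then m = c × 0 + (1 − c) × 1 = 1 − c. Setting c = 0.25 gives 0.75 with nothing in the trans cisterna. More stacks only sharpen that ambiguous number. Three tests follow.

First, c should fall as the supply ends. Follow cargo for at least an hour, until the ER drains, and see whether m approaches 1.

Second, the fractions can be counted. Use immunogold EM on more than 15 stacks at the plateau, looking for distinct cis and TGN peaks.

Third, molecules crossing the TGN meet furin. Insert a cleavage site and immunoblot for largely uncut cellular protein and fully cut secreted protein. Post-Golgi furin makes this insufficient alone.

Infer passage when all three agree. Influx is an unproven explanation and laboratories report mixed outcomes, so test these predictions in the fibroblasts themselves.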